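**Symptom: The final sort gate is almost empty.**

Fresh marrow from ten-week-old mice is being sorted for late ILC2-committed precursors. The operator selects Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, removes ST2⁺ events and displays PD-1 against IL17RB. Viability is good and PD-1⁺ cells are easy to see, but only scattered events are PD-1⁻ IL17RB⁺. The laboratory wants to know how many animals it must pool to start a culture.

An estimate based on this plot would understate the population and call for more mice than necessary. Developing cells turn down α4β7 as they acquire IL17RB, and it remains low while they lose PD-1. The parent gate has probably discarded much of the target.

**Remedy**

1. Return to live single cells. Exclude those bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
2. Gate CD127⁺ CD135⁻ events and **accept every level of α4β7**. This is the essential correction.
3. Choose ST2⁻ IL18Rα⁺ events, adding IL18Rα to the panel if needed. This receptor is lost only after ST2 appears, so choosing dim or negative cells would discard the precursors again.
4. Record CD25 without gating on it. Roughly one in twenty ST2⁺ ILC2s lacks CD25 and could pass for a precursor if CD25 replaced ST2.
5. Collect the PD-1⁻ IL17RB⁺ quadrant. The double-positive quadrant holds early committed precursors, and the PD-1⁺ IL17RB⁻ quadrant holds uncommitted progenitors (ILCPs).

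Place the boundaries using fluorescence-minus-one tubes. ILCPs provide the positive reference for PD-1 and IL18Rα, while ILC2s provide it for ST2 and IL17RB.

**Verification**

Overlay α4β7 for the three quadrants, looking for bright ILCPs and dim late precursors. Apply the old gate to the recovered population to measure your own loss, because no precise general figure exists. Then recalculate the number of animals.

Confirm in a separate aliquot that T-bet and RORγt are absent. GATA3 cannot settle the stage, since ILCPs already express it strongly. Grow sorted cells for five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF, after which most progeny should be CD25⁺ ICOS-high ILC2s.

**Caution**

The evidence for this staging is narrow, and only clonal assays can establish that individual cells are committed. Revalidate it for inflamed animals, other tissues or other species.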